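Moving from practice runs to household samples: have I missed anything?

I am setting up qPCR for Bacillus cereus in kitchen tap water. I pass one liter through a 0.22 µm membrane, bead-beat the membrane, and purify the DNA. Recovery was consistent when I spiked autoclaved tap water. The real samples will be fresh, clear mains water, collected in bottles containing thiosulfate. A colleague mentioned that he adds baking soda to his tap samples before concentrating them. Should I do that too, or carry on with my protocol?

Carry on with your protocol. You collect cells on a membrane, which retains them by size, so there is no flocculation chemistry for baking soda to improve.

Your colleague may be using lanthanum chloride to settle his bacteria. That approach can work in autoclaved tap water and then give no enrichment in fresh tap water, probably because there is too little alkalinity. People using it should dissolve sodium bicarbonate to 20 mM before adding 0.2 mM lanthanum chloride. The improvement depends on the species, and simply adjusting pH between 7 and 9 is no substitute.

Your cells will be too large for the pores whether or not the water has been autoclaved. In fact, membrane filtration is one of the usual fallbacks when lanthanum captures poorly, and a liter of clear water is a manageable volume.

Filter the sample, bead-beat the membrane, and purify the DNA as you have practiced. Include the ordinary filtration blank and inhibition control. If you want original cell numbers, measure overall recovery by comparing a spiked household sample with the same spike extracted directly.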